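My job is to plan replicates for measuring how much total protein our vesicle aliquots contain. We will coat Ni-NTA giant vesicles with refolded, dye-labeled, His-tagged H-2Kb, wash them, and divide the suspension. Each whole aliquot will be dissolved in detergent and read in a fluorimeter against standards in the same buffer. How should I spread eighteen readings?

Light scattering would be most people's concern, but the detergent removes the vesicles that cause it.

I do notice that coated membranes will be touching. Even without a receptor, some proteins collect at such junctions, probably through weak bonds acting together. Class I peptide-MHC prepared like ours can, so its bright contacts need a self-binding baseline before anyone credits a receptor.

It may well happen in my tubes. Yet I am counting everything in an aliquot, and a molecule from a patch counts the same as any other once dissolved. No baseline is needed for that. I'll make three independent preparations, read six aliquots from each, and report the mean and spread of the three preparation averages.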